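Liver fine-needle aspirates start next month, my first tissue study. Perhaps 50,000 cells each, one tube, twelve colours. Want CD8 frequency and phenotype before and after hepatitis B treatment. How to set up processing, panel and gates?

I'd stain them fresh, with a surface-only panel and as few washes as possible, alongside matched blood. From 50,000 cells you may record only a few thousand CD8s, enough for major subsets but rarely for HBV-specific cells.

Collect into cold RPMI and start within two hours. Aspirates need no digestion, and I'd skip Ficoll because it loses cells. Spin at 400 g for five minutes, lyse red cells for five minutes if bloody, and wash. Stain with fixable viability dye in PBS for 15 minutes, wash, Fc block, then add titrated antibodies in 50 µl for 25 minutes at 4°C, using polymer dye buffer where needed. Wash, fix in 1% formaldehyde and acquire the whole tube.

My twelve would be a viability/CD19 dump, CD45, CD14, CD3, CD4, CD8, CD45RA, CCR7, CD69, CD103, PD-1 and CD161. Give PD-1, CCR7 and CD103 bright fluorochromes. CD161 flags likely MAIT cells, which are abundant in liver and can distort your CD8 results. If you need to identify them firmly, replace CD4 with Vα7.2.

Keep CD14 in its own clean channel. Some liver CD8s carry it, apparently acquired from myeloid cells, so dumping it can lower your counts and selectively remove resident, activated cells. Labs differ on how common these are, so check the fraction in your own aspirates.

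Gate on time, strict singlets, live CD19− CD45+ cells, lymphocyte scatter, CD3+ cells and then CD8+CD4− cells. Only then display CD14, checking that positive events match other CD8s in size and CD45 to guard against monocyte doublets. Separate the CD161-bright population before reading memory subsets, CD69/CD103 and PD-1. Use beads for antibody compensation and blood for fluorescence-minus-one controls, including CD14, checking those gates on spare liver cells. Report CD8s as a percentage of both CD3+ and CD45+ cells, and distrust percentages from parent gates below about 100 events.

The main trap is variable blood contamination, which can look like a treatment effect. Keep the needle and technique consistent, ask for minimal aspirated volume, and record how bloody each pass is. CD69+CD103+ CD8s are scarce in blood, while plentiful naive cells suggest dilution.

Before the first patient, rehearse on 50,000 PBMCs and, ideally, surplus liver. Then lock the protocol and use reference beads and a frozen control PBMC aliquot each run, so that visits months apart remain comparable.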